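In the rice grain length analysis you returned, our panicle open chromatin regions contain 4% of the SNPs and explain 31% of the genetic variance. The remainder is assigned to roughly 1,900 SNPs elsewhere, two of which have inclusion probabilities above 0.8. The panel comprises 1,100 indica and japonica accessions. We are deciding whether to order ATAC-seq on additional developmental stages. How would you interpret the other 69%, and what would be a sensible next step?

The other 69% is probably a mix of polygenic background, ancestry, a couple of real loci and signal leaking from your peaks, and I wouldn't order more ATAC-seq on that number alone. Getting 31% of the variance from 4% of the SNPs is already about eightfold enrichment. The 1,900 SNPs aren't a list of causal variants, since small effects are shared among interchangeable markers. With rice LD often extending 100 kb or more, a SNP outside a peak can also be tagging one inside, and vice versa. The larger class offers far more substitutes, so it can collect variance that belongs to the peaks.

I'd start with the two confident SNPs. Sum the variance in their LD blocks and compare their positions with known genes such as GS3, GW5, GL7 and qGL3. The main GS3 allele is a premature stop, while GW5 and GL7 involve structural variation, so extra chromatin data wouldn't necessarily capture them. If they match, fit the known alleles as covariates and see what remains.

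Next, check structure, because indica and japonica differ in both grain length and genome-wide allele frequencies. Refit with three to five principal components, if they aren't already included, and within each subspecies. Add coding and promoter classes, and compare your peaks with random regions matched for allele frequency, LD and distance to genes. Leakage may be slight or substantial in your panel, so also simulate traits on your genotypes at the same heritability, with every causal variant inside the peaks, and see how much variance gets fitted outside.

More ATAC-seq becomes worthwhile if substantial variance, beyond that simulated leakage, remains in noncoding regions well away from your current peaks. Try public young panicle and hull data first. If those help, pilot two stages you haven't covered around hull development, with two or three replicates in one accession of each subspecies, and expand only if the new peaks beat the matched controls. If the remainder stays diffuse, spend the money on more accessions or structural variant genotyping.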